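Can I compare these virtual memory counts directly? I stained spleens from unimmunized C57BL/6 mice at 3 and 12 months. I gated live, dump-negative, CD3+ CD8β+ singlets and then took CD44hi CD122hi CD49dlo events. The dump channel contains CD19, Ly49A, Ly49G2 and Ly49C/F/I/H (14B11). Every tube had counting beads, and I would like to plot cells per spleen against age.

Yes, you can. Such comparisons go wrong when Ly49+ regulatory CD8 cells remain in the virtual memory gate. They peak around middle age and seem not to require T-bet, so they contribute unequally across ages and genotypes. Your dump channel already removes them with its three Ly49 antibodies.

Calculate cells per spleen from your beads and the proportion of spleen stained, then compare the groups as planned, with no further correction. Reports on these cells vary among labs, so check dump staining against your NK cells during routine quality control.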